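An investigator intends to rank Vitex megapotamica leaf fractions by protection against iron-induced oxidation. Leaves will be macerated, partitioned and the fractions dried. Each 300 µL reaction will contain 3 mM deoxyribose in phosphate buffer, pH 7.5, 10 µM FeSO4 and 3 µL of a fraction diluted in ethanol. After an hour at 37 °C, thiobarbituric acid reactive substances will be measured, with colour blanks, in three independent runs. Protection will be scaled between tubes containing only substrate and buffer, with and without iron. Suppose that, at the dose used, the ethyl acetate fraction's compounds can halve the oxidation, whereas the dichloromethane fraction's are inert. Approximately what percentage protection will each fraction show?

Your fraction tubes contain something that the reference tubes lack, namely ethanol. Adding 3 µL to 300 µL gives 1% by volume, or about 170 mM, against 3 mM deoxyribose. Both react with hydroxyl radicals at broadly similar rates, roughly 2 and 3 billion per molar per second respectively. Ethanol therefore outcompetes deoxyribose about 35 to 40 times over and should intercept roughly 97% of the freely diffusing radicals. Colour blanks cannot correct for this.

Some damage may escape, because iron bound to deoxyribose generates oxidant locally, and iron in phosphate can form oxidants that are less easily scavenged. That could lower the protection somewhat, but it would have to account for nearly all the damage to make the ethanol negligible, which is unlikely.

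Expect both fractions to appear strongly protective, instead of showing 50% and 0%. Simple competition gives roughly 97% for the inert dichloromethane fraction and 98–99% for the ethyl acetate fraction, probably too close to rank, although both may be somewhat lower in practice. Evaporate the ethanol in the tubes and redissolve the fractions in buffer before adding substrate and iron, treating solvent controls identically. An ethanol-matched control alone would expose the artefact but leave little signal, and DMSO would scavenge too.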